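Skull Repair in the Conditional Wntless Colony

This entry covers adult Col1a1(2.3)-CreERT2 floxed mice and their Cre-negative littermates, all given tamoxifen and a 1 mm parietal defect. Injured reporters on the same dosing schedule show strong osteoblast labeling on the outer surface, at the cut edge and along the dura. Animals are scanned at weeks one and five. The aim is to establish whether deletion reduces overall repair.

Use ordinary microCT bone volume and closure as the primary outcomes.

1. File the reporter images with the analysis. Totals can mislead when a driver misses a major bone source, as SMA-CreERT2 largely misses the dural 60% or so. Here all three sites recombine, so separate tracing is unnecessary.
2. Apply one threshold and one region size, covering the hole and its rim, so that animals are comparable and surface growth counts.
3. Compare the change between scans across genotypes, with one value per mouse for each outcome, because the animal is the experimental unit.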